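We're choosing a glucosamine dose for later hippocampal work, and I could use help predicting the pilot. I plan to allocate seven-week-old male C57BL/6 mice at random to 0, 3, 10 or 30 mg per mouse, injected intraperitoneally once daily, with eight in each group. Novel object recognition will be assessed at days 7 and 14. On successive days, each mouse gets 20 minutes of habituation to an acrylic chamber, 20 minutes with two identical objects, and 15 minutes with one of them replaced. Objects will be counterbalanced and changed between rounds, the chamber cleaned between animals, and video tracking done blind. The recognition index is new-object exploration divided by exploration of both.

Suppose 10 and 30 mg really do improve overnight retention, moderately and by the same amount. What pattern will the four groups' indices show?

The recognition index is 0.5 when both objects receive equal attention and rises when the familiar one is remembered. Twenty minutes of training should leave control mice with some overnight memory, but usually with room for improvement.

One concern is that injections could alter activity. The top dose is roughly 1.3 g/kg, so transient discomfort or sluggishness is possible. However, a general change in activity scales exploration of both objects: 30 versus 20 seconds and 15 versus 10 seconds both give 0.60. To erase the benefit, treatment would have to suppress exploration enough to impair learning or make the ratio unreliable, or change novelty preference itself. That is unlikely to dominate with a compound of such low acute toxicity. Total exploration and distance travelled, available from the videos, would reveal a large effect.

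A second concern is that the new object becomes familiar during the 15-minute test, pulling indices towards 0.5. This should narrow the differences without reordering the groups, because much of the exploration occurs early. Scoring the first five minutes as well would show the extent of any dilution.

The expected pattern at both days 7 and 14 is a rise followed by a plateau. As rough illustrations, controls would score 0.55–0.60, and the 10 and 30 mg groups would both score 0.65–0.70. The 3 mg group would sit near control if inactive, or in between if partly effective. Such a result would favour 10 mg as the lowest tested dose giving the full benefit.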